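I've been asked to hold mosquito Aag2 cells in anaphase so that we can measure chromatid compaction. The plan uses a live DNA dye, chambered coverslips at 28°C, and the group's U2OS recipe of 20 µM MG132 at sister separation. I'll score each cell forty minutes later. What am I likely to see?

The recipe carries an assumption about speed into cells it wasn't written for. Anything that responds more slowly than the original can look as if it doesn't respond at all. I remember that Bacillus switches on its stress response within minutes of one compound, CCCP, but takes hours with mycophenolic acid, so the first timetable misses most of the second response.

My deadline is really the loss of cyclin B. If inhibition arrives after that, I'll see reformed nuclei and wrongly write off MG132, and scoring later won't help.

In Drosophila S2 cells, onset dosing is about 30–60 minutes too late, probably from slow uptake. For Aag2 that is only grounds for suspicion, so I'll measure the lead. I'll mark many metaphase cells, add 20 µM immediately, and image every five minutes for at least an hour. Plotting fate against time from addition to onset should reveal any window between normal exit and metaphase arrest. I'll keep cells within that window, and return to onset dosing only if it sits near zero.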